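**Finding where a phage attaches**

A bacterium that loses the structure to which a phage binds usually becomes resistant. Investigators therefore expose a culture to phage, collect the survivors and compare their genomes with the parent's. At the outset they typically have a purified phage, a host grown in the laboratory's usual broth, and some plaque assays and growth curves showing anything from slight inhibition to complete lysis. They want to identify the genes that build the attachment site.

The first task is to find conditions in which the phage clears the parent. Receptor display can vary with medium and growth phase, and when it is low, sensitive cells survive and swamp the mutants. A rising phage titre does not show that killing is sufficient.

Follow cultures for 24 hours in rich and minimal media, starting at 10⁵ CFU/mL, with and without phage at a multiplicity of infection of 1. For each medium, calculate the infected curve's area divided by the control's. Choose one with a low ratio and visible clearing. If the usual broth already clears, keep it.

Hold the medium constant through preculture, selection, three rounds of purification and retesting. Sequence independent mutants beside the parent, and verify candidates by adsorption and complementation in the same medium. Try this before sensitising the host genetically, since a new background may favour mutations that leave adsorption intact.

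Support for the approach is limited and reports differ, so verify it by checking that survivors from the chosen medium are truly resistant.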